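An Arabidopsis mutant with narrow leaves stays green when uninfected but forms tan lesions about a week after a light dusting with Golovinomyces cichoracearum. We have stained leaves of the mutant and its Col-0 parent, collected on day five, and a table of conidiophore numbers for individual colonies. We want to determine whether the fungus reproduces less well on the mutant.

The lesions arrive after the harvest. Conidiophores are built using nutrients from living cells, so necrosis can reduce their number only once it starts. Fewer spores can mean later, weaker necrosis, making a resistant mutant look susceptible.

It follows that you should apply about 100 conidia/mm² and wait seven days. Colonies then merge, so area becomes the denominator:

Conidiophores/mm² = total count ÷ (number of random fields × field area).

Include dead fields, and retain sparse inoculation for comparing early growth. Because these values derive from one mutant, verify that lesions appear well before sampling.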